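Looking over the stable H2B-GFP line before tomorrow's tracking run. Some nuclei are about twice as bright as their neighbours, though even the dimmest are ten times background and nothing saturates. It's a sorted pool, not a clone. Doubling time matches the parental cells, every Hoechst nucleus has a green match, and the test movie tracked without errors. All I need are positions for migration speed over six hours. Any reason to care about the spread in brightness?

No, go ahead with the run. A twofold spread is normal for a sorted pool, since cells differ in integration site and copy number. Even a clone would vary, because histone content doubles over the cell cycle.

Migration speed depends on finding the centre of each nucleus, and at ten times background with no saturation, you can do that well for dim and bright cells alike. Your checks also cover the things that could have mattered. The Hoechst match shows that you aren't missing a dim population, the normal doubling time argues against a burden from the tag, and the test movie shows that the tracker copes with the range. There is no need to re-sort or pick a clone, which could bring migration quirks of its own.

Keep the exposure and detection settings from the test movie, and use the same frame interval for every condition, because measured speed falls as the interval lengthens. Leave Hoechst out of the real run, as repeated excitation of it can harm cells and the GFP already gives you what you need. If you can, let the plate warm on the stage for about 30 minutes before starting, so that thermal drift doesn't get counted as movement.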